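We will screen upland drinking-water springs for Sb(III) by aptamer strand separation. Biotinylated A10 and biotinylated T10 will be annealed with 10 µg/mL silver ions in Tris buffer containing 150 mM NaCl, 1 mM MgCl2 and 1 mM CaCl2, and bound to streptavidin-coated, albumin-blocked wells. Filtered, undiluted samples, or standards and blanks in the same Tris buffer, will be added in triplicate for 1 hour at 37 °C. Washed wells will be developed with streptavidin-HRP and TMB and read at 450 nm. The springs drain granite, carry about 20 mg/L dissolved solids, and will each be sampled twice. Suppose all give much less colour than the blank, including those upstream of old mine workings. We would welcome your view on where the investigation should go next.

Let's put the two liquids side by side. Our blank has an ionic strength of roughly 160 mM or more, including magnesium and calcium. Spring water with 20 mg/L dissolved solids has roughly 0.3 to 0.5 mM, several hundred times less. Because we add it undiluted, that is what the strands experience for an hour.

Colour depends on retaining a strand whose biotin is free to capture streptavidin-HRP. Ten A-T pairs are marginal even in the buffer, with a melting temperature of very roughly 20 to 30 °C. Losing that much salt lowers it by tens of degrees, and such a short duplex then separates in seconds or less. Whatever pairing survives at 37 °C to give our blank its colour should be far weaker in spring water, with no antimony needed.

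Could silver hold it together? We add about 90 µM against 150 mM chloride, so most precipitates or forms chloride complexes, leaving roughly nanomolar free silver. We cannot count on that to protect the duplex, and the samples supply no silver to replace any that dissociates.

Could antimony really be everywhere? Granite catchments can carry some, but background is usually below about 1 µg/L, or 8 nM, and in oxygenated water most is Sb(V). Widespread Sb(III) is much less likely than a salt difference that we know affects every sample. Sampling twice would simply reproduce that difference.

So we should read the low colour as probable low-salt strand loss, which says nothing yet about antimony, and test the assay before searching for a source. We run antimony-free water of similar mineral content beside the buffer blank, expecting it to lose colour too. Then we add one part tenfold buffer to nine parts sample, match the standards, and repeat with and without Sb(III) spikes. If colour returns and spikes lower it, the screen is usable. Since people drink this water, we also send upstream and downstream samples for total antimony by ICP-MS, with speciation if it is elevated.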